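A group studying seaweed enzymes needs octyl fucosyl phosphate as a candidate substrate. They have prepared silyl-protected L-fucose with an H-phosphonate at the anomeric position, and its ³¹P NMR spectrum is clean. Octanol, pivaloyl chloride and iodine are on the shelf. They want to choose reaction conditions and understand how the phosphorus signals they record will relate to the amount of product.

Most chemists would first try a quick coupling in pyridine, followed by iodine in wet pyridine. Tracing where the signals come from leads to a different choice.

Activation lets octanol attack phosphorus, but it also creates a good leaving group at the anomeric carbon. A silylated deoxy sugar readily supports positive charge there, and pyridine is a nucleophile in vast excess. A major share of the sugar can thus become an N-glycosyl pyridinium salt. That cation contains no phosphorus, so ³¹P NMR cannot show it directly.

Considering just these two routes, the fraction coupled is roughly the coupling rate divided by the sum of the coupling and displacement rates. We therefore want a base that attacks carbon poorly, and the flanking methyl groups of **2,6-lutidine** provide that. Displacement could also occur during oxidation, so **lutidine must replace pyridine in both stages**. The price is slow coupling, which gives this procedure.

1. Evaporate toluene from the salt and leave it under vacuum overnight.
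2. For each 0.1 mmol, add 1–2.4 mL of dry lutidine and 4–5 equivalents of octanol. Stir for ten minutes.
3. Introduce 4.5 equivalents of pivaloyl chloride dropwise at room temperature.
4. Record ³¹P spectra of aliquots until coupling finishes, allowing about 22 hours.
5. Cool to 0 °C and oxidise for one hour with 1.5 equivalents of iodine in 50:1 lutidine/water (1 mL per 0.1 mmol).
6. Add thiosulfate in triethylammonium bicarbonate buffer, then extract with chloroform.
7. Elute from silica with 0–10% methanol in chloroform plus 1% triethylamine, and wash the product with the buffer.

An intact linkage should give a signal around −2 ppm and split the anomeric proton by about 6–7.5 Hz. Plan on roughly 40% yield. Applying this reasoning to fucose is an extrapolation, and the benefit over pyridine is unquantified, so begin with a small portion.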